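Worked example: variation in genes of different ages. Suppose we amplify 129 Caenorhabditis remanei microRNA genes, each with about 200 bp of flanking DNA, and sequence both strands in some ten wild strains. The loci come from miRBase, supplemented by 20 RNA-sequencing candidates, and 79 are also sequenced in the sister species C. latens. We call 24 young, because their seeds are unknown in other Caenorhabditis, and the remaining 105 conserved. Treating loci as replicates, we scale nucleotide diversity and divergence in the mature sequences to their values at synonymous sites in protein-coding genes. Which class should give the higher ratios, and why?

Synonymous sites provide an approximately neutral yardstick. A ratio near 1 suggests little constraint, while a ratio near 0 indicates that selection removes most mutations.

A conserved microRNA has usually acquired many targets, so a change in its mature sequence, especially the seed, disrupts many interactions at once. Such variants stay rare and seldom become fixed, lowering both diversity and divergence. A young microRNA tends to have lower expression and fewer important targets, so more changes are tolerated.

Could some young loci simply not be microRNAs? False annotations would tend to fall in that class and, if unconstrained, pull its mean towards 1. For them to create the ordering, however, the genuine young genes would have to be as constrained as the ancient ones, whose mature sequences are often nearly invariant. That is unlikely for genes with so little time to acquire essential roles. Misannotation could enlarge the gap, but removing doubtful loci should leave its direction intact. Low read counts do not distort the measurements themselves, because variation is scored from genomic DNA sequenced on both strands.

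A mature sequence has only about 22 sites, so individual loci will be noisy and the comparison rests on class averages. The young microRNAs should give the higher ratios for both diversity within C. remanei and divergence from C. latens, chiefly because they are under weaker purifying selection, while the conserved class should lie close to zero.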